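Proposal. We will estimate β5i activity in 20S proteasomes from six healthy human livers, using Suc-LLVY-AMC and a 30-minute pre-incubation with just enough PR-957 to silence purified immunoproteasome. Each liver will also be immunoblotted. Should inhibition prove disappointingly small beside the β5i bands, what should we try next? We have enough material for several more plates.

Review. Your dose is defined on one form of the target and then applied to a mixture. Whenever responders differ in how much input they need, a barely sufficient input makes the demanding ones seem incapable. Rat lymph vessels offer an example: a pressure gradient that quiets contractions in short segments usually leaves healthy long ones pumping, probably because too little shear reaches their walls.

Your equivalent of the long segment is the single intermediate proteasome, β1–β2–β5i. Intermediates of this and the β1i–β2–β5i type together make up roughly a third to a half of liver proteasomes. Surviving single intermediate activity would be credited to β5, and you might wrongly decide that much of the blotted β5i is inactive.

This subtype needs more PR-957 than the other β5i forms, although the evidence is limited to engineered cells. I would therefore recalibrate on it. Purify it from standard-proteasome cells strongly overexpressing β5i, and confirm that β5 is fully replaced. Titrate all four subtypes and your samples from 10 nM to 10 µM, matching enzyme concentration and pre-incubation. Take the dose that fully blocks the single intermediate yet spares standard proteasome, treating 1 µM as a candidate for your curves to confirm.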